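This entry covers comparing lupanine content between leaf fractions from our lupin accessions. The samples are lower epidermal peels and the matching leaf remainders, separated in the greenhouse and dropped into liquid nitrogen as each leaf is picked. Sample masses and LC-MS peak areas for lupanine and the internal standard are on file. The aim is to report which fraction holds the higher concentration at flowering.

1. Check the sample history. Peels incubated in medium can lose nearly all their alkaloids within hours, which is why any feeding must precede peeling. These were frozen at picking, so the ordinary comparison is valid.
2. Divide each lupanine peak area by the internal standard area and the sample mass, to correct for analytical variation and sample size.
3. Compare each peel with its own remainder, because leaves differ in overall content.
4. Report which fraction is richer. No tracer is needed, because the question concerns where lupanine is held.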